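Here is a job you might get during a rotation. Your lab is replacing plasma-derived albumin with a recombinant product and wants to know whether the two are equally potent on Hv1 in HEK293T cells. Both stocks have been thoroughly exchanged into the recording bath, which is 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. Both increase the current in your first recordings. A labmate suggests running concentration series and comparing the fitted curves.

Go ahead and run those concentration series in the bath you have. You would have reason to stop if there were EGTA or EDTA outside the cells. Either one pulls Hv1 activation about 40 mV negative in this cell line, and both albumins could then look inert. But look at the recipe. It has no chelator, the stocks are in that same solution, and you can already see responses. Your baseline is suitable.

Start by filling your pipette with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Hold the cell at −60 mV, pulse to 0 mV for 1.5 s every 10 s, and wait until the current is steady.

Next, apply increasing concentrations of one albumin, keeping the pH constant. Expect a half-maximal effect somewhere below 100 µM, so span a few micromolar to several hundred, going higher if the curve has not leveled off. Let each response settle, and wash out at the end to check for drift. Alternate the two products across cells on each recording day.

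Now calculate the fractional increase, y = I/I₀ − 1, where I₀ is that cell's baseline current. Fit y = ymax × cⁿ/(EC50ⁿ + cⁿ), with c as the concentration and n as the Hill coefficient. Fit each cell separately, because cells are your replicates.

Then compare log EC50 between the products, and convert the difference into a potency ratio with a confidence interval. Compare the maximal responses too. Decide beforehand how large a difference your lab can tolerate, and accept the replacement if the intervals fall within those limits.

These curves tell you how much of each product activates the channel. A claim about binding would need mutants and an association assay, but you were asked about relative potency, and your labmate's experiment answers that.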